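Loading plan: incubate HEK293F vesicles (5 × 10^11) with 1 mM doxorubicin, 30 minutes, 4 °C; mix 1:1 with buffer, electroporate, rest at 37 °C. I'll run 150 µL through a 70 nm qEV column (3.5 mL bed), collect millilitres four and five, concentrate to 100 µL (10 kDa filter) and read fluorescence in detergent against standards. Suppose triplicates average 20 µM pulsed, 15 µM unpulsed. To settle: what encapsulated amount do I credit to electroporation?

Your fluorometer will respond to any doxorubicin in the tube. Detergent relieves quenching inside vesicles, but it also makes encapsulated, surface-bound and free drug indistinguishable. The measurement therefore depends on which of these the column delivers to your fractions.

Vesicles are excluded from the resin and emerge after roughly a third of the bed volume, so on a 3.5 mL column they should appear at about 1 to 2 mL. Small molecules emerge near one full bed volume, and doxorubicin may trail further because it sticks to surfaces. Millilitres four and five would suit a 10 mL column, but on yours they miss nearly all the vesicles and catch the free drug.

Consider what you would see with no encapsulation at all. Loading 150 µL at about 0.5 mM puts 75 nmol on the column. If roughly half emerges in your 2 mL, its concentration is about 19 µM. The 10 kDa filter lets free drug pass with the water, so it reduces the volume while leaving that concentration roughly unchanged. Free drug alone can thus account for both readings. Subtracting the unpulsed value won't rescue this, because a small shift in elution, filter adsorption or pulse-induced precipitation could produce the difference.

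You shouldn't credit any encapsulated amount to electroporation from these data. The arithmetic gives 5 µM in 100 µL, or 0.5 nmol (about 0.27 µg), but that is most likely a difference in free drug recovery, and true loading remains unmeasured. Collect small fractions from the start, locate the vesicles by particle counting, and pool that early peak, probably around 1 to 2 mL. Run pulsed and unpulsed drug without vesicles to check for free drug and precipitates in that window. Then compare background-corrected drug per recovered particle, calling it vesicle-associated unless you also show that it is inside.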